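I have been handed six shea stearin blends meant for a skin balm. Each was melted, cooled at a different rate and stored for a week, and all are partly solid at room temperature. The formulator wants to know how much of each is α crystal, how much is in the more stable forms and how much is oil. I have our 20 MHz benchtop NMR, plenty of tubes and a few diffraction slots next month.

My first thought is one function per phase on the free induction decay (FID). But a single sinc describes real β/β′ crystals poorly, and the α Gaussian can absorb the remainder, inventing α worth a fifth or so of the signal.

So I need 100 µs of FID followed by CPMG echoes covering the liquid decay. I will fit only amplitudes, by non-negative least squares:

- α gets exp[−½(t/T)²], with 20 linearly spaced T values confined to 11–13 µs.
- β/β′ gets exp[−½(Bt)²]·sin(At)/(At), with 40 linearly spaced A values over 0.145–0.190 rad/µs.
- Three sets of exp(−t/T), each with 100 log-spaced values, cover further β/β′ (17–45 µs), semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s).

I will tune B on a well-tempered sample, expecting 0.060–0.067 µs⁻¹, and fix it. Each class's summed amplitude over the total gives its fraction, with both β/β′ families pooled.

These windows come from one cocoa butter, so my shea figures will be semi-quantitative at best. I should run replicates and spend those diffraction slots checking them.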